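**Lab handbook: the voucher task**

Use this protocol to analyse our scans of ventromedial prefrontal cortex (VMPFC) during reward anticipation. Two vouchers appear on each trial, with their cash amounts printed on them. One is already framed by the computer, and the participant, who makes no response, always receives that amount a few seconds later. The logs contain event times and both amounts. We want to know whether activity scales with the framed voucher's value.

Use the standard value regression. Confidence ratings are needed when people make choices, because feeling correct rises with chosen value and can mimic it in VMPFC. Here the computer selects and payment is certain, so that ambiguity does not arise.

1. Model voucher and payment onsets separately to distinguish anticipation from receipt.
2. Modulate voucher onset by both amounts, without serial orthogonalisation, so each is adjusted for the other.
3. Test the framed amount's coefficient against zero across participants, using an independent VMPFC mask to avoid selection bias.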